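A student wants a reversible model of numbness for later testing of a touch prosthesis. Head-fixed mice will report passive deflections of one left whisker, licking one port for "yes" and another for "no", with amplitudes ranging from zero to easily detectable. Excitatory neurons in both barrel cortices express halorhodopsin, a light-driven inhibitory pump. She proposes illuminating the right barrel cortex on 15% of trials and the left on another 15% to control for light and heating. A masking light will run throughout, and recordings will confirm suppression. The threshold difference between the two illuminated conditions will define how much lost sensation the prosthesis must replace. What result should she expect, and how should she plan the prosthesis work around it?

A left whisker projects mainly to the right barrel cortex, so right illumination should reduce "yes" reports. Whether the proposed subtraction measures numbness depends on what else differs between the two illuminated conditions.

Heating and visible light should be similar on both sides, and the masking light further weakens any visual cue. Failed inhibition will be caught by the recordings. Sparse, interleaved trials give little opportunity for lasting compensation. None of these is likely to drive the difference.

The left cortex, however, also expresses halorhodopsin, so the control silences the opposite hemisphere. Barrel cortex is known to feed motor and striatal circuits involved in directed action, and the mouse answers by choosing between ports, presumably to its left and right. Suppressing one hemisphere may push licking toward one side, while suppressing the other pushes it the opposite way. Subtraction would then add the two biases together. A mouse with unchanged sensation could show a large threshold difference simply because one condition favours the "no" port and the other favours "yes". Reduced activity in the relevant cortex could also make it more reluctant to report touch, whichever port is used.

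Can the design separate these from numbness? Opposite shifts on blank trials would reveal a bias, but every illuminated trial unbalances the hemispheres, so sensitivity would always be measured while the decision itself is disturbed. She needs a condition that removes the relevant cortex while keeping the two sides balanced. Silencing both at once should do that. If the right cortex supplies essential evidence, silencing the left as well cannot restore it, and the deficit should stay at least as large. If imbalance drives the shift, the opposing pushes should largely cancel.

She should expect a threshold gap, with a substantial risk that it mostly reflects a push towards "no" under right illumination and towards "yes" under left, with little lost sensation. Results on this are mixed between laboratories, so she must check it in her own mice.

Before sizing the prosthesis, she should interleave right, left and bilateral silencing at every amplitude, including zero, with equal light per site, and compare each with unilluminated trials. Reversing the ports in some mice will show whether any bias follows lick direction or the meaning of the answer. Once false alarms confirm that the bias cancels, the remaining bilateral sensitivity loss becomes her target. If little remains, this is a poor model of numbness.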